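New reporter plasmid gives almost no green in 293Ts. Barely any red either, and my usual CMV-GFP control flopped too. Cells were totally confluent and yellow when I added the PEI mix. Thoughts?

The cells are almost certainly the problem. Overgrown 293Ts in acidic medium transfect poorly, and since your usual control failed too, this run tells you nothing about the new plasmid.

Passage them twice to recover, or thaw a fresh vial. Seed about 500,000 per well of a six-well plate and transfect the next day at 60 to 80% confluence, in fresh medium. For each well, mix 2 µg DNA with 6 µg PEI in 200 µL Opti-MEM or serum-free DMEM, wait 15 minutes, and add it dropwise. Change the medium gently the next morning. Seeding two or three densities saves you losing a day if you misjudge their growth.

Run CMV-GFP alongside the reporter. It should be obvious by 24 hours, with most cells green by 48. If it fails on healthy cells, try a fresh PEI aliquot, with a lipid reagent in a parallel well, and test for mycoplasma. Discard the culture if that yellow medium was also cloudy.

If the control works and only the reporter stays dark, check the DNA concentration and get the whole plasmid sequenced. If you get just one color, check whether the other needs an activator, such as Tat for an HIV LTR.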